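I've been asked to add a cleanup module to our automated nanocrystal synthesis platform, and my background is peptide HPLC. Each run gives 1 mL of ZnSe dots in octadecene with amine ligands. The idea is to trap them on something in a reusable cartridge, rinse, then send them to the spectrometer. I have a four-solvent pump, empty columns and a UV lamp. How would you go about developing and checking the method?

I'd develop this as catch and release with solvent steps, loading in methanol. Unlike a peptide injection, you want two liquid phases. Octadecene barely mixes with methanol, so it coats hydrophobic beads and holds the dots in an oily film. Save ethanol for the last wash, since loading in it tends to give loose flocs that stick poorly.

Start with 2 to 5 mL of nonporous C18 glass beads, around 75 µm, between coarse frits. Fine HPLC silica clogs more readily. Put ethanol, isopropanol, hexane and methanol on the pump, checking seal compatibility. Hexane suits the readout because toluene obscures the shorter UV wavelengths.

Capture isn't guaranteed with your ZnSe crude, so first shake a little with beads and methanol. Look for coated beads rather than flocs or floating droplets.

These are starting conditions to optimize:

- Equilibrate with five bed volumes of methanol.
- Mix 0.1 mL of crude with five to ten volumes of methanol just before the bed, loading at 0.5 to 1 mL/min. Reduce the load if dots escape.
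- Wash with about five bed volumes of methanol at 2 mL/min, then about one of ethanol to extract more oil and amine, using less if dots escape. Displace the alcohol with nitrogen if available.
- Elute with three to five bed volumes of hexane, including a one minute soak. If dots stick, try 0.1 to 1% oleylamine, since alcohol can strip amines.
- Flush with isopropanol, re-equilibrate and work up to the full 1 mL, allowing roughly 12 mL of bed for that load.

Keep every fraction during development. Your lamp helps locate losses, but small ZnSe dots may barely absorb at 365 nm, and quenched dots are invisible. Measure recovery from exciton absorbance, corrected for volume and dilution. Collect and mix the eluate before measuring, keeping absorbance below about 1, or 0.1 for fluorescence.

Compare peak position, linewidth and quantum yield with diluted crude and a centrifuged sample, and check octadecene removal by proton NMR. Then run ten to twenty cycles with intervening blanks. Reasonable initial targets are 70% recovery, 5% RSD and under 1% carryover, with stable pressure.

If you only need spectra, clean just a small aliquot, and check whether dilution alone suffices. If alcohol damages the dots, use size exclusion on polystyrene gel in toluene, accepting the narrower UV window.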